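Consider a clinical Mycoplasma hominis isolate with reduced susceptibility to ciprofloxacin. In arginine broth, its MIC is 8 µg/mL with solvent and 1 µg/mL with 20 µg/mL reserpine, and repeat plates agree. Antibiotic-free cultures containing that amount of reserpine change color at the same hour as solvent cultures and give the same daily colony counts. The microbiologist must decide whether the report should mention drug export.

The natural first step is to divide one MIC by the other, and here that is correct. The ratio misleads when reserpine alone restrains growth, as 20 µg/mL does in Mycoplasma hyopneumoniae, where testing should begin at 5 µg/mL. This isolate, however, multiplies and turns the indicator normally at the concentration used, so the dose needs no adjustment. The calculation gives 8/1, an eightfold reduction, which exceeds the conventional fourfold criterion. Report the result as consistent with efflux, without attributing it to a particular transporter.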